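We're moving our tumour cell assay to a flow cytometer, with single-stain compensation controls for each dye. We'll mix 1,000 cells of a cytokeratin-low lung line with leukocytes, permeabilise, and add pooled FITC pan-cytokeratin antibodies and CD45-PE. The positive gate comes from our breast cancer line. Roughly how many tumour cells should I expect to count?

Spillover between FITC and PE would be most people's concern, but your compensation controls address it.

I'm more wary of a cut-off borrowed from a different target, because weaker responses can fall entirely beneath it. Some embryonic neurons seem to ignore stripes of a guidance protein that repels others, until the coating is made fivefold stronger.

Your lung cells may likewise look negative, and you'd assume that they had been lost. Microscopy with direct conjugates finds only about a tenth of such cells. I suspect a large shortfall on your cytometer too, but can't give a number.

Pooling buys isoform coverage without assuring brightness. Test a parallel tube with unlabelled IgG1 primaries, starting at 5 µg/mL, then Alexa Fluor 488 anti-IgG1 at 10 µg/mL. Use an IgG2a CD45 antibody such as 5B1. Gate using the lung line, unspiked leukocytes and a no-primary control, and switch if tumour counts rise without false positives.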